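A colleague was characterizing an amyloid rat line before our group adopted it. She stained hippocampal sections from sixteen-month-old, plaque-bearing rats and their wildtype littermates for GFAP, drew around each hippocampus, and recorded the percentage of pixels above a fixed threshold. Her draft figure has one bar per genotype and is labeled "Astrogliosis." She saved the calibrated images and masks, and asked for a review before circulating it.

Add a measurement of clustered GFAP coverage, and show it beside total coverage for each subregion. Astrocytes beside plaques become rich in GFAP, while more distant ones may lose it. The present bars blend those changes, so rats with obvious focal gliosis could score below their controls.

The saved masks will serve. Run Analyze Particles in ImageJ to retain only large connected objects, with no circularity restriction, watershed, or hole filling. A minimum of 1400 µm² is a starting value from 40 µm mouse sections at 10×. Check on pilot rat images that it drops most single astrocytes and preserves clusters, then lock it before comparing genotypes.

For each rat, express summed positive area and summed retained area as percentages of summed region area. Do this for the whole hippocampus, dentate gyrus, cornu ammonis, and stratum lacunosum-moleculare.

Evidence for falling totals is limited, and most reports describe increases, so let the paired measurements show what this line does. Higher clustered coverage with a flat or lower total would suggest focal astrogliosis.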